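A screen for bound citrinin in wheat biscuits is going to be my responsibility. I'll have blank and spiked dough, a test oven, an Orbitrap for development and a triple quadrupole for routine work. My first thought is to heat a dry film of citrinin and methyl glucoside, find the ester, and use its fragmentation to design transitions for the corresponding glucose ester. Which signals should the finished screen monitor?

The main citrinin conjugates in starch digests have lost both water and CO₂. My targets are therefore m/z 369.154 and 531.207, for glucose and disaccharide, while the intact glucose ester gives only about a hundredth of the main signal. Methyl glucoside would be poor tuning material, as it promotes citrinin loss with at most traces of recognizable conjugates.

Instead, I'll heat citrinin dried onto starch for 60 minutes at 140 °C and digest with heat-stable α-amylase. Heated starch dosed equally right before digestion will show whether the workup makes conjugates. Once the Orbitrap finds both ions chiefly in the co-heated material, I can move to biscuits.

For those, I'll incubate 1 g with 4 mL sodium acetate (50 mM, pH 4.9) and 200 µL amylase at 95 °C for 30 minutes, followed by 1 mg amyloglucosidase at 55 °C for 14–16 hours. The approach is unproven for natural contamination, so I'll start with biscuits from spiked dough. I'll monitor 369 → 207.1 and, lacking a conjugate standard, report semiquantitative amounts.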